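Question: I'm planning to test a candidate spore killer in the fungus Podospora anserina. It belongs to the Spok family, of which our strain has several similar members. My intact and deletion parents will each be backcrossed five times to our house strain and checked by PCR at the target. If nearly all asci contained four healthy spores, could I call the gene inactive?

Best answer: You would be trusting a house strain to be free of a function that you haven't tested in it. Long-kept lines can carry extra variants, whose effects are then pinned on the gene under study. Mice sold with one slow retinal disease, for instance, can carry a second mutation that standard genotyping overlooks, making the first seem far more severe.

Your hidden passenger would be a relative that confers resistance. It would err the other way, keeping spores alive and making a real killer look dead. Backcrossing would help to put it in both parents.

In fission yeast, gene conversion during routine crosses can turn a wtf paralog into just such a suppressor, despite shared ancestry. For your Spok gene this is a reason to check, and I wouldn't assume that the same sequence features govern resistance. Before the test, sequence the closest family members in both actual parents, with primers in unique flanking DNA. Compare them with the candidate and the reference, paying most attention to copies that might protect without killing. Delete any suspect from both parents and cross again. If killing is still absent, test a single copy in a divergent isolate against an empty vector before calling it inactive.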